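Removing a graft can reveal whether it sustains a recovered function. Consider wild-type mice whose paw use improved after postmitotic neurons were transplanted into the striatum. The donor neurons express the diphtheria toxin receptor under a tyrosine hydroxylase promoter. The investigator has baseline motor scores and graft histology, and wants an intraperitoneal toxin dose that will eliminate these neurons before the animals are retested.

A hasty assessment would predict adrenal damage because the promoter is also active there. That concern applies to transgenic animals, where peripheral cells sharing the driver may die before brain cells respond, making body-wide screening, low doses and early harvests necessary. These hosts are wild type, however, so only the graft carries the sensitizing receptor. Ordinary titration is appropriate. Increase the dose within tolerated limits, count surviving graft neurons, and adopt the lowest effective dose. Then retest paw use alongside vehicle controls and toxin-treated mice bearing receptor-negative grafts.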